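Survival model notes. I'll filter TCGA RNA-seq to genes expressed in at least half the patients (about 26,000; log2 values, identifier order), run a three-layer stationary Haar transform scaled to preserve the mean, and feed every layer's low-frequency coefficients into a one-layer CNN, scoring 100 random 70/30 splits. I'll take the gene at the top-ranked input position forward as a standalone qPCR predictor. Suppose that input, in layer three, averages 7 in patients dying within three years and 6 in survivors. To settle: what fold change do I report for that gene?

Let's imagine that the CNN scores well across all 100 splits, yet the qPCR predictor fails, and walk backwards. The splits tested whether the coefficients predict survival. They never tested the step where we gave an input position a gene's name.

So let's draw what sits at that position. With mean-preserving Haar scaling, layer one averages two adjacent genes, layer two averages four, and layer three averages eight. Because the stationary transform doesn't downsample, each layer still has about 26,000 positions and appears to line up with our gene list. But our top input is the mean log2 expression of eight genes that happen to have neighbouring identifiers.

A difference of 7 minus 6 therefore tells us that eight log2 differences sum to 8. All eight genes could double, two could rise 16-fold, or one could rise 256-fold, and the gene labelling the position could be flat or even fall. For twofold to be right, that gene would have to match its window's average. Identifier order sometimes groups co-regulated relatives, but generally gives us no reason to expect that, so misattribution is likely.

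We might also wonder whether three layers smooth away too much for good prediction. That matters less, since the CNN also receives the finer layers and any loss would show in its scores. Even perfect prediction wouldn't tell us which of the eight genes changed.

We can't report a fold change for that gene from these numbers. We can say only that the geometric mean expression of the eight-gene window is twofold higher in patients dying within three years. Let's identify its members, checking the software's shift and boundary handling by transforming a single spike, then calculate each gene's group difference from the untransformed log2 values. Two raised to that difference is its fold change. We should then validate the best candidate alone in independent patients before committing to qPCR.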